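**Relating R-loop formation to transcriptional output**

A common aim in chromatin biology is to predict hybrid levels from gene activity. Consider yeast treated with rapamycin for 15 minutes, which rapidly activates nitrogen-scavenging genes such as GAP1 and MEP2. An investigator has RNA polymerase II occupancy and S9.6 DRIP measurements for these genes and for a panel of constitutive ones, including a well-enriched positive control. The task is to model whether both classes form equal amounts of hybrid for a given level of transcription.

Most people would begin by regressing DRIP signal on polymerase occupancy. That fit can confuse hybrid survival with hybrid formation. DRIP uses purified, digested DNA, and it can miss an acute induction altogether, probably because the new hybrids are unstable without fixation. A successful constitutive control offers no protection, so the model may wrongly portray induced genes as resistant to R-loops.

Both classes should first be measured by R-ChIP, which captures hybrid-bound RNase H1 within the cell. Cultures expressing the FLAG-tagged enzyme are induced and then fixed in their medium with 1% formaldehyde for 10 minutes. Only afterward are they harvested, lysed and sonicated. Following anti-FLAG precipitation and crosslink reversal, DNA is quantified by qPCR. With a 2% input, percent input is approximately 2 × 2^(Ct_input − Ct_IP).

An induced signal is credible when it surpasses untreated cells, an intergenic region and induced cells carrying empty vector. The last control accounts for spurious recovery of highly transcribed DNA.

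Occupancy remains an indirect measure, and overexpressed enzyme can remove some hybrids. Support for the method's advantage is limited, so the two assays should be compared gene by gene before any model is fitted.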